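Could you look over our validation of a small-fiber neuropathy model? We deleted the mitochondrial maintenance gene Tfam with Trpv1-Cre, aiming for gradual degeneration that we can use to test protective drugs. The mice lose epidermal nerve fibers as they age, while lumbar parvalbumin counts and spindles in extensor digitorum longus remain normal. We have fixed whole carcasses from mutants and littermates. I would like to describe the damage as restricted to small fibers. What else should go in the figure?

Add the trunk. Your driver also recombines in proprioceptors that express Trpv1 before birth, innervate back muscles and synapse in the median motor column. Their deletion is permanent. Limb proprioceptors are molecularly different and dominate your lumbar sample, so your present controls could miss the damage.

From those carcasses, first dissect T6-T9 ganglia and count parvalbumin/Runx3 neurons separately from L3-L4. Expect the total to fall by the back subtype's share times the fraction lost. Losing a third would cost about 20% in mid-thoracic ganglia but only about 3% in lumbar ones.

Next, stain erector spinae alongside your leg muscle for neurofilament and VGLUT1. Give absolute counts of innervated spindles and tendon organs from equivalent regions.

Then use VGLUT1 and ChAT on thoracic and lumbar cord to compare inputs to median and lateral column motor neurons.

Recombination does not guarantee degeneration, and I cannot say how these cells tolerate your deletion. A reporter cross will show how many are exposed. If only the back measures fall, your model also includes proprioceptor damage.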